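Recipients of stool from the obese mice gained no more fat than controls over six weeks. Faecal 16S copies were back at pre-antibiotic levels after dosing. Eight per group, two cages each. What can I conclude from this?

You can conclude that this transfer produced no detectable extra fat gain, but not that the obese microbiota has no effect. The main gap is engraftment. Total 16S copies show only that bacteria came back, which can happen within days of stopping antibiotics even without a transfer. Gavage can fail outright while the recipients' own community regrows.

The study was also small. Cage mates share microbes, so your replication is closer to two per group than eight, and a modest effect could easily be missed. Plot fat gain by cage and report the difference with a confidence interval that accounts for cage.

The quickest next step is to sequence the inoculum and any stored recipient pellets from before antibiotics, a week or so after dosing and week six. Look for variants specific to the obese donors. If they never appeared, the transfer failed, and if they faded, exposure may have been too brief. If they persisted and the groups stayed distinct, you have a more informative negative, although the phenotype may still depend on the donors' diet or genotype.

For a repeat, first pilot both obese and lean material in your recipients, tracking donor and native variants for four weeks, since one community may establish where another fails. I would then use around six cages of two per group, refined by a power calculation, with several independent donors and lean-donor controls. Stop antibiotics 48 hours before giving 200 µL of fresh slurry at about 100 mg/mL in reduced PBS. Dose three times in the first week, then weekly, and follow body composition and food intake for eight to twelve weeks. If the donors were obese through diet, include that diet, since their community may not persist on chow. Should engraftment remain poor, germ-free recipients are the best fallback.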